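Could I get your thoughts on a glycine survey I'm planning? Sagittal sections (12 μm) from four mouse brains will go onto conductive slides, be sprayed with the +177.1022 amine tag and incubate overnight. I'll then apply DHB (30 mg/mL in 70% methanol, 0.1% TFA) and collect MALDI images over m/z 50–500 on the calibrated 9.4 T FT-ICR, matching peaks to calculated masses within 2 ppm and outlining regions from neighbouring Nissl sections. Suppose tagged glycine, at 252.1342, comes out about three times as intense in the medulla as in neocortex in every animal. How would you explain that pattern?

The mass fits, since glycine at 75.0320 plus 177.1022 gives 252.1342. Could a matrix ion or an untagged tissue molecule be sitting there instead? It would have to fall within about 0.0005 of that value. DHB ions are oxygen-rich and hydrogen-poor, so any near 252 would be roughly 0.1 lighter, which your FT-ICR separates easily. A tissue ion would need essentially the same formula, C12H18N3O3+, and no abundant brain metabolite is an obvious candidate. I'd accept the assignment.

The anatomy fits too. Glycine is a major inhibitory transmitter in the brainstem and spinal cord, where glycinergic neurons accumulate it through GlyT2 and load it into vesicles. Neocortex relies mainly on GABA for inhibition and holds a smaller glycine pool, serving metabolism and NMDA receptor co-activation. A severalfold difference is about what I'd expect, although an intensity ratio only approximates the concentration ratio.

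So your pattern reflects a larger free glycine pool in the medulla, consistent with its dense glycinergic innervation.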